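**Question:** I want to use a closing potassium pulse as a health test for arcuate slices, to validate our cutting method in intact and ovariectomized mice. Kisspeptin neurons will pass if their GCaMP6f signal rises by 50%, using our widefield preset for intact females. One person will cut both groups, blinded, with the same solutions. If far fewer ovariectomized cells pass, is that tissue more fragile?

**Best answer:** Most people would suspect uneven handling, but one blinded operator using the same solutions makes that unlikely. What matters more is that your test demands room for a 50% rise, in a group for which the instrument wasn't set. Any treatment that raises a reporter's starting signal uses up some of that room.

A cell resting above two thirds of your camera's range cannot pass, however healthy it is. You could end up discarding good ovariectomized slices, especially as bright, unresponsive cells look like dying ones.

These neurons can be several times brighter at rest after gonadectomy, with apparently unchanged indicator levels, and still respond vigorously. So try the potassium pulse on pilot slices from both groups and inspect the raw peak pixels. If the preset clips, lower the illumination for ovariectomized tissue until its baseline matches the intact one, keeping exposure and gain fixed. Since a higher baseline also shrinks a percentage rise, define a pass against each cell's own noise.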